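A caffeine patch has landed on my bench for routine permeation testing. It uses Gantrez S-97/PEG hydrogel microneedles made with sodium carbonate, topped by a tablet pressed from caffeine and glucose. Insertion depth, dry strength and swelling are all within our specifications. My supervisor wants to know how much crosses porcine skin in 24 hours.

The tablet's only excipient is glucose. I would worry about this gel leaving tips in skin if it sat under concentrated hydroxypropyl-β-cyclodextrin, but glucose tablets are not known to do that, and caffeine dissolves well enough without a complexing agent. I therefore have no reason to change the hydrogel or add an excipient comparison. I will set up replicate Franz cells, sample over the day, correct for the volume withdrawn and report cumulative caffeine per unit area, giving the arrays their usual inspection on removal.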